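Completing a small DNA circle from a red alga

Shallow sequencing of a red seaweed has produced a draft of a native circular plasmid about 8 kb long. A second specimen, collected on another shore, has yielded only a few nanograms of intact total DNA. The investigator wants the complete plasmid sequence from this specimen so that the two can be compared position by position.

Adjacent outward-facing primers would write the first specimen's sequence over about 50 bases of the second. Instead, select two non-overlapping, inward-facing sites spanning about 130 bp of unique sequence, and amplify with PrimeSTAR GXL. Despite competition from the short fragment, this enzyme also produces the complete circle plus that span, with little loss of efficiency. Both priming sites recur inside the long molecule, where the specimen's own bases can be read.

A 10 µL reaction takes about 1 ng DNA, GXL buffer, 0.25 U polymerase, 200 µM dNTPs and both primers at 0.25 µM each. An initial 30 seconds at 98°C precedes 30 cycles of denaturation (98°C, 10 seconds), annealing (60°C, 15 seconds) and extension (68°C, 2 minutes).

The slower gel band is purified, sequenced and assembled de novo. Terminal oligos are trimmed, the repeated ends are merged, and each priming site is scored from reads overrunning that primer's 5′ end. Because mismatch recovery there lacks direct testing, ambiguous bases require a second, flanking amplicon. Circularity needs separate evidence, as tandem repeats give the same product.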